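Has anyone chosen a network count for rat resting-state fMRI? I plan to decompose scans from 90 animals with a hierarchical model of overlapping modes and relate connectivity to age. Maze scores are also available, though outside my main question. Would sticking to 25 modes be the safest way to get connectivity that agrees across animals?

You could end up blaming the rats for variation that depends on your mode count. In human cohorts of about 1,000 or more adults, 100–150 modes can make connectivity much more alike, possibly through fewer spurious edges or greater shrinkage toward the group prior. For 90 rats, that is only a risk to test. Try both scales in stochastic PROFUMO, as classic PROFUMO can retain just 40 or so modes, and count survivors anyway. If few extras survive, keep 25. Otherwise, as a practical default, choose by cross-validated prediction of maze scores rather than agreement.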